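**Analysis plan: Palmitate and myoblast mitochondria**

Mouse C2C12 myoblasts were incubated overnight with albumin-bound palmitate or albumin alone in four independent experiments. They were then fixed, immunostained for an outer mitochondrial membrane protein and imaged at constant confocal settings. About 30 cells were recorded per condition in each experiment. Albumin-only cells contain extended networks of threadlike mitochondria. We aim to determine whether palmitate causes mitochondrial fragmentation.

Shape data arise when software separates stained mitochondria from the background and measures the outline and area of each connected object. Form factor, defined as perimeter²/(4π × area), equals 1 for a circle and is much larger for a long or branched thread.

Where control mitochondria are nearly round, fission can raise this value by producing buds, and size must be established separately. Our controls contain extended networks, which leave ample room for the score to fall as they break up. We will therefore use form factor in the conventional way.

1. **Code the files.** The analyst will be blind to treatment and will exclude cells that are dividing, out of focus or cut by the image border. Dividing cells are omitted because their mitochondria normally fragment.

2. **Generate masks.** One background correction, thresholding rule and minimum object size will be applied throughout.

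3. **Verify the outlines.** Masks from every experiment will be laid over the source images to check that faint threads remain intact. Any revised settings will be applied to the entire set.

4. **Summarize each cell.** Mean form factor will be the primary outcome. Aspect ratio, the major axis divided by the minor axis, will be a secondary description.

5. **Compare conditions.** Cell values will be averaged within each condition and experiment. We will plot the four paired differences and report their mean with a 95% confidence interval, since the experiment is the unit of replication.

6. **Interpret the direction.** A decrease with palmitate will be reported as fragmentation, and an increase as a more elongated or branched network. An interval spanning zero will be reported as showing no clear change.

7. **State the scope.** Representative images will accompany the estimate. Conclusions will concern network structure, because fixed cells cannot distinguish faster fission from slower fusion.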